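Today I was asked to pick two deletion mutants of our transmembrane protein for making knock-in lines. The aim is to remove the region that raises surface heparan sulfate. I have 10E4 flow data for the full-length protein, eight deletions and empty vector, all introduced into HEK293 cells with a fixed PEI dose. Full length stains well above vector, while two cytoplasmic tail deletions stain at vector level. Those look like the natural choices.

Choosing them assumes that full length raises resting heparan sulfate, and these data cannot tell me that. PEI itself causes proteoglycan uptake, so the vector baseline is probably depressed. I might have mapped a region that counters PEI, which a fixed dose would never reveal. Established knock-in lines could then show nothing.

Before committing, I will retest full length, both deletions, vector and an irrelevant membrane protein with Lipofectamine and with PEI. Untreated cells go into the same trypsin-free harvest. I must see that lipid plus vector matches untreated staining, or else change to electroporation. I will also check surface expression with a probe independent of heparan sulfate, particularly as tail deletions can disturb delivery to the membrane.

For each construct, R is its background-subtracted median divided by the vector's. I will estimate log(R with PEI) − log(R with lipid) and its confidence interval from independent transfections.

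The knock-ins go ahead if full length exceeds untreated cells under both reagents and the deletions lose that gain. A PEI-only recovery would suggest I have mapped protection. That possibility rests on little evidence, but months of editing justify testing it.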